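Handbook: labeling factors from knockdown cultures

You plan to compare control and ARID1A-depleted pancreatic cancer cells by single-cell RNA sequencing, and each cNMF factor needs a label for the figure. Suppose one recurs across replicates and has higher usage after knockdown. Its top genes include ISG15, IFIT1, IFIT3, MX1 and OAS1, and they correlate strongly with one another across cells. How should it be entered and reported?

These are canonical interferon-stimulated genes, and they rise together in the same cells. That makes this a coherent program with its usual interpretation. Labeling becomes a problem in ARID1A-depleted pancreatic cancer cells when a recurrent factor has no dominant pathway and weak coexpression, because that kind carries real signal without marking a shared state. This factor has neither feature, so annotate it routinely.

1. Rank the genes by their factor scores and record the top 20, so that readers can see what the label rests on.
2. Run the standard pathway enrichment against the genes included in the analysis, and record the leading term. This keeps names consistent between projects.
3. Normalize usage to sum to one per cell, so that each value expresses the program's share of that cell's fitted expression.
4. Summarize usage by replicate and compare knockdown with control, because the culture is the experimental unit.
5. Enter the factor as "interferon response", and describe its high-usage cells in the figure as sharing that program.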